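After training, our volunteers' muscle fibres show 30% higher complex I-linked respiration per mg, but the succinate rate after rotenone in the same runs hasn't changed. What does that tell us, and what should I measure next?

It suggests a gain in complex I or its NADH supply, since simply having more mitochondria should raise both rates. I wouldn't conclude that yet, though. Training usually raises succinate respiration too, and yours may be held down by the protocol. Oxaloacetate formed during the complex I step can keep inhibiting complex II after rotenone, and malate competes with succinate for uptake.

First measure citrate synthase and complex I and II activities in frozen biopsy material, preincubating with succinate to activate complex II fully. If all three rose by about 30%, you have more mitochondria and a succinate measurement that missed it. If only complex I rose, the adaptation is selective. If none did, look at substrate supply, particularly pyruvate dehydrogenase if you used pyruvate.

With the next fresh fibres, compare your sequence against a chamber given 0.5 µM rotenone, 10 mM succinate and 5 mM ADP, without malate. A higher rate there points to carryover inhibition. In that case, try your sequence with 10 mM glutamate and no α-ketoglutarate if you don't already, as this favours oxaloacetate removal, though the benefit in fibres is uncertain. In the main run, add succinate and titrate uncoupler before rotenone to get combined and maximal capacities. Keep oxygen around 250 to 400 µM, since diffusion limits fast rates in fibres, and check membrane integrity with cytochrome c.

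Also look at the confidence interval on the paired succinate change, because with few volunteers, "unchanged" can still include a sizeable increase.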